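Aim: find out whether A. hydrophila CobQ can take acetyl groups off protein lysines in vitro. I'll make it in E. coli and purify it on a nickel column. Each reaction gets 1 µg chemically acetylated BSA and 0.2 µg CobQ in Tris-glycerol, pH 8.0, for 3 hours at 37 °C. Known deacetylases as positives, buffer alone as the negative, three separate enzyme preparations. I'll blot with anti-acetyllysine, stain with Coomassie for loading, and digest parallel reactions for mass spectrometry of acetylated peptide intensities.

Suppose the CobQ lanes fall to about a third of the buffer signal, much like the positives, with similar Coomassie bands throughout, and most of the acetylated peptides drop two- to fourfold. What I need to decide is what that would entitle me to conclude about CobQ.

Both readouts measure loss of acetylated material, so I would first ask whether it could disappear another way. A protease would have to remove about two-thirds of the BSA to explain the blot, which your Coomassie bands would plainly show. Trimming an end could escape notice, but would not lower most acetylated peptides across the protein. Conversion of acetyllysine into something else is also formally possible, but it is a stable amide, and your buffer supplies no evident cofactor or donor for such chemistry. Hydrolysis is much the likeliest explanation, and the mass spectrometry argues against simple masking of the antibody's epitope.

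The other question is whether an E. coli enzyme came along through the nickel column, since that could recur in all three preparations. The obvious candidate, CobB, needs NAD+, which your CobQ reaction lacks, and any carried over would be consumed with each turnover. A minor contaminant would also have to rival your purified positives. That is unlikely with a reasonably clean preparation.

You would be entitled to conclude that your recombinant CobQ deacetylates lysines on chemically acetylated BSA in vitro, at many sites and without added NAD+. A mock purification or inactive mutant would tighten the attribution, and detecting released acetate would confirm the product, but I would expect them to support that reading. The result would not establish metal independence, equal catalytic rates to the positives from this single endpoint, or which proteins CobQ acts on in Aeromonas.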